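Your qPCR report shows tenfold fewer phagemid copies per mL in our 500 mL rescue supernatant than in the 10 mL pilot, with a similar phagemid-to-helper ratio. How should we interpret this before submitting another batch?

The likeliest explanation is poorer aeration at 500 mL. The similar ratio suggests that total particle production fell, with no obvious helper takeover or phagemid loss. Use no more than 10 to 20% of the flask volume, ideally baffled, at about 250 rpm.

The next candidate is infection. Did you infect at a lower density than the pilot, or dilute a small infected culture up to 500 mL? With M13KO7 in DH12S, yield can track the number of cells initially infected, and later growth may not make up the difference. Other systems tolerate dilution well, so check yours by comparing diluted and undiluted portions of one infected culture. Meanwhile, infect at the final volume at an OD600 near 0.6. Check that helper was scaled with cell number, at 3 to 5 phage per cell or more, and that you allowed about an hour before any kanamycin. Large volumes also warm slowly, so prewarm the medium. A low final OD would fit poor aeration or failed infection, whereas a normal one makes early infection, dilution or a measurement problem more worth checking.

Before growing more, send us retained aliquots of both supernatants to run together at 1:100 and 1:1,000 with identical DNase treatment. That will reveal inhibition or free DNA inflating the pilot result. Comparing ampicillin-resistant transducing titers, or your phagemid's equivalent, is a good independent check.

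If the gap holds, infect one culture and split it, undiluted, into a 10 mL control and 200 mL in a 2 L baffled flask. If only the large one lags, use several smaller flasks and pool them.

Keep the current batch, too. It contains about five times the pilot's total copies, so PEG concentration may give you enough.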